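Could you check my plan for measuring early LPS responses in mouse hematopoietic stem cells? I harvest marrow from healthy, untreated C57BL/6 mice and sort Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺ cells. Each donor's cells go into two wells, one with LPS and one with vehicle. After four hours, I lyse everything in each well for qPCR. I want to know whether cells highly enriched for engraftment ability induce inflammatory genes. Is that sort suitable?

Yes, keep your sort. Requiring CD201 causes trouble when cells are selected after an inflammatory challenge. Four hours after a mouse receives LPS, its stem cells have lowered CD201, so that requirement discards responders and suggests a loss that has not occurred. Your donors are untreated, and selection is finished before the cells meet LPS. Because you then lyse the whole well, a cell that lowers CD201 still contributes its RNA.

You can proceed in the usual way.

1. Prepare and stain each donor's marrow separately, keeping the cells cold and the handling times similar.

2. Gate live single cells, followed by lineage-negative, c-Kit⁺ Sca-1⁺, CD48⁻ CD150⁺ and finally CD201⁺ cells. Place the last boundary using a tube containing every stain except CD201.

3. Sort in purity mode, depositing equal numbers into each donor's paired wells. Reanalyze a small sample for purity if the yield allows.

4. Give both wells the same medium and recovery period. Add LPS to one and an equal volume of vehicle to the other, staggering pairs so that each receives four hours of exposure.

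5. Recover and lyse all cells from each well. Use an RNA method suited to small inputs, and process each pair together.

6. Run qPCR with no-template and no-reverse-transcriptase controls. Confirm that your reference genes are unaffected by treatment.

7. Subtract the reference Ct from the target Ct to obtain ΔCt. For each donor, subtract vehicle ΔCt from LPS ΔCt to obtain ΔΔCt. With amplification efficiencies near 100%, fold change is 2^(−ΔΔCt). Perform paired statistics on ΔCt values, with donors as replicates.

Describe the result as the response in culture of stem cells that were CD201⁺ at isolation. In unchallenged mice, that subset engrafts better than its CD201⁻ counterpart, so it suits the question you are asking.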